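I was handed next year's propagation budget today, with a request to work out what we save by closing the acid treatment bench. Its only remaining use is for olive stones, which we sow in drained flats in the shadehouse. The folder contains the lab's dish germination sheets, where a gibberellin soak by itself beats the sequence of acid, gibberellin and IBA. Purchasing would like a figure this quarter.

My savings figure assumes the soak works in flats, and these sheets cannot establish that. Stony seed can respond to gibberellin alone in dishes yet need the combination in watered soil, perhaps because the hormone leaches. I don't know whether olive does.

I'll keep the bench open and sow about 70 stones per group in normally watered flats: untreated, each step alone, acid plus gibberellin, and the whole sequence. After two months, longer if emergence continues, I'll calculate cost per live seedling. That is the figure purchasing needs.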